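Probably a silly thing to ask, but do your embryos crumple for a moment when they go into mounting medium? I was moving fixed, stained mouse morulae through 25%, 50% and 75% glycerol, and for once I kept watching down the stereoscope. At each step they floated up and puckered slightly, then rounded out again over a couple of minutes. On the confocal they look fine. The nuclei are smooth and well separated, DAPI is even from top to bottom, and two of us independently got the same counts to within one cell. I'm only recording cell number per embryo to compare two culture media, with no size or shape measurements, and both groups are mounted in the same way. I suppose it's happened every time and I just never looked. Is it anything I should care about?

No, that's normal, and your counts are fine. Each glycerol step draws water out faster than glycerol can enter, so the embryos pucker, then round out as they equilibrate. They float because the new solution is denser than they are.

Brief shrinkage won't change the number of nuclei in a fixed embryo, and your even DAPI and matching counts show that you can resolve them well. Carry on mounting both groups as you are, letting them round out before the next step.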